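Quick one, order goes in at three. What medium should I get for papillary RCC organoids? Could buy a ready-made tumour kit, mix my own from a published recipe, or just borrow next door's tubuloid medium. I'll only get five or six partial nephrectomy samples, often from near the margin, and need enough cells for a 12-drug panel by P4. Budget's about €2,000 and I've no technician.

Mix your own, borrowing next door's stocks where you can. Their complete tubuloid medium contains R-spondin and A83-01, which favour normal kidney, so margin samples can be overrun by P4. Adult RCC generally needs EGF but neither of those. Use Advanced DMEM/F12 with B27, 50 ng/mL EGF, 1.25 mM N-acetylcysteine, 10 mM nicotinamide and 10 µM SB202190. Buy a kit only if the vendor has genetically confirmed papillary cultures.

Today, order any ingredients you can't borrow, about 20 mL of matrix, collagenase, Y-27632 and CellTiter-Glo 3D, keeping roughly €700 for genotyping and something for drugs.

Ask pathology for tissue from the tumour's inner portion and trim off any cortex, since this medium may only slow normal cells. Papillary requirements are less certain than clear cell, so keep a well of each sample in tubuloid medium as a backup. Give both 10 µM Y-27632 initially. At P1 and before screening, use shallow sequencing or FISH to check for the original tumour's changes, commonly gains of 7 and 17.

Use 384-well plates for the panel. Twelve drugs at five doses in triplicate, with 500 to 1,000 cells per well, needs around 250,000 cells including controls. Expect only some samples to establish, so screen at P1 or P2 if numbers allow, or straight from a generous digest if the first cultures lose their tumour cells.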